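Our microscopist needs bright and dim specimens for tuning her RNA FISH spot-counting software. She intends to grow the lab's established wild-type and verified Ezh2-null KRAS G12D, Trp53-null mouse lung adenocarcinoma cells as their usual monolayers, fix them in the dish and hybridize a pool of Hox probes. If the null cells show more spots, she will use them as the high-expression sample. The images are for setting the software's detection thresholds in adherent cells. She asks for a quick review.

The plan is sound. Hox expression in these cells becomes a problem when a monolayer result is used to say what EZH2 represses in a tumor. Ezh2 deletion raises Hox transcripts in monolayers, but they stay silent in tumoroids and tumors. That is why a search for tumor targets relies on tumoroids checked against freshly sorted cells, with Foxp2 as its positive control.

Here the images serve to set detection thresholds in adherent cells, and no conclusion about a tumor follows from them. She needs two specimens that differ in transcript abundance, and she is growing them in exactly the format where the Hox difference occurs. Whatever causes that difference, the extra transcripts are really there to be counted.

She should fix and hybridize both genotypes together, image them with identical exposures and count spots per cell as she normally would. I recommend going ahead with the Hox probes, using the null monolayers as the high-expression specimen and the wild-type monolayers as the low one.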